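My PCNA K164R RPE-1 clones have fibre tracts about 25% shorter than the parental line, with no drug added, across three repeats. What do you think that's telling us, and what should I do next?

My best bet is that forks need K164 modification to get past everyday obstacles, so you are seeing real slowing. Nascent strand degradation is next likeliest, followed by clonal variation if your clones aren't independent. K164R also blocks SUMOylation, and in fission yeast the substitution seems to impair PCNA itself, so you can't yet pin it on ubiquitin. Evidence for that impairment is mixed and it may not apply to RPE-1, so check with the RAD18 comparison below.

I'd start with one blinded fibre experiment, using 20 minutes each of 25 µM CldU and 250 µM IdU and scoring about 150 forks per condition. Asymmetric sister forks would point to stalling. Add a two to four hour thymidine chase, since IdU tracts that shrink suggest degradation, especially if DNA2 knockdown restores them. Include an S1 nuclease arm too (20 U/ml, 30 minutes, 37°C), because ordinary fibres miss gaps behind the fork.

If forks are slow but symmetric, try brief CDC7 inhibition. Recovery relative to equally treated parental cells would suggest that extra origin firing is responsible.

Meanwhile, confirm that the mutation is responsible by reverting it or expressing wild type PCNA, bearing in mind that mixed trimers may give partial rescue. If RAD18 loss shortens parental tracts but does nothing further in K164R, ubiquitylation is the likely explanation. If it removes PCNA ubiquitylation but leaves parental tracts normal, suspect another modification or a partly defective clamp.

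Before any of that, blot for total PCNA. An apparently homozygous clone can hide a disrupted allele, and low PCNA alone could slow forks.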